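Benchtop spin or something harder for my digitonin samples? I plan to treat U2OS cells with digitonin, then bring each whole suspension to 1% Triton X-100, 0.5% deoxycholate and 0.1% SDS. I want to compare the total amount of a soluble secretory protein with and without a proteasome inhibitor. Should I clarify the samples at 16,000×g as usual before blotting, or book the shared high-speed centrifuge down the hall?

The benchtop spin is fine. A harder one matters when you use digitonin alone and call the supernatant cytosol. Small membranes can then remain suspended at 16,000×g with cargo inside, even if PDI and BiP are confined to the pellet, so enclosed protein gets counted as free.

Your added detergents dissolve those membranes, and you are measuring the total, so the protein's original compartment makes no difference. Spin at 16,000×g for 10 minutes at 4°C and load equal cell equivalents.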